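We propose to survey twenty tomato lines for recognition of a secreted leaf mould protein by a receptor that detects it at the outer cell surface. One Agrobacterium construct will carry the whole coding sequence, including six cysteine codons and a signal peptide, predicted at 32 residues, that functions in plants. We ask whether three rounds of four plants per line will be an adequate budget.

Review. A lone construct with a long predicted leader made me check for any alteration that could remove more than intended. Antibody mappers meet this when a sugar added to mask one site on HIV's envelope also cuts off recognition of the next. With intracellular receptors, deleting a long signal peptide can similarly cost an effector its recognition, probably by taking useful residues with it, while leaving the peptide on can also fail.

Here, however, recognition happens outside the cell. A working signal peptide delivers the protein to the right place, and the plant does the cleaving, so the predicted boundary never enters the design.

The standard secreted construct is appropriate, and the replication is reasonable for a visible response. Budget for the 240 plants, with the customary empty-vector and positive controls, and score them blind.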